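A fish breeder would naturally assume that semen can wait a few minutes while its volume is measured. In Senegalese sole, that pause costs motility, probably because urine collected with it activates the sperm early. Breeders therefore have storage solution ready in the syringe. In general, collection doesn't stop a sample changing, so the next step must be ready beforehand.

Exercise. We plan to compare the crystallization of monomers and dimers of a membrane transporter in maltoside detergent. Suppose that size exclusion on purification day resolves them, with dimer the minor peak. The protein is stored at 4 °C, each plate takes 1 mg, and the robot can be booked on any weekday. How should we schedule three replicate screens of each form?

Solution. Elution corresponds to collecting the semen, and the wait for the robot to the pause for measuring. Soluble proteins can exchange slowly between monomer and dimer, and we should suspect the same in detergent. If so, Monday's pools would give progressively more mixed samples on Wednesday and Friday, and ageing would pass for poor reproducibility. Dilution is no remedy here, since it favours monomer.

First rerun isolated pools after one and three days, looking for the other peak. Also follow a concentrated, unfractionated reserve daily, because a few cold days can make a minor dimer the major species and supply full screens. If dimer rises without aggregation, book the replicates after it levels off. Wherever exchange appears, give each replicate its own column run, with plates already prepared. Concentrate and dispense the two pools separately and at once, as only one may crystallize and it may lose that ability on standing.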